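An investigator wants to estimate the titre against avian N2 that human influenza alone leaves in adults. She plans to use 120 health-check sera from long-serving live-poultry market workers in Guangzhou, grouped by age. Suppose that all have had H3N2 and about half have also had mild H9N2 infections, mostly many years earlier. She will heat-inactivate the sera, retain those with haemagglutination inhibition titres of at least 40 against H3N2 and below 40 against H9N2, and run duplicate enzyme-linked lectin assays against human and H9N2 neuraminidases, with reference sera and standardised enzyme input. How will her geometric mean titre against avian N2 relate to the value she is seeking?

If I imagine her number coming out wrong despite good duplicates, reference sera and enzyme input, I have to look at who was admitted to the analysis. Those controls cannot verify exposure history. She is treating an H9N2 haemagglutination inhibition titre below 40 as meaning never infected, when it only shows little inhibiting antibody today.

How often would that misclassify someone? Mild avian influenza infections often produce modest haemagglutination inhibition responses, which can fall below 40 within months to a few years. Here, most infections were many years ago, so I would expect the screen to miss most of them. As a rough illustration, if 45 of the 60 infected workers pass alongside the 60 uninfected, over 40% of her retained group has had H9N2.

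That would be harmless if their neuraminidase antibodies had also returned to baseline, but I cannot assume so. The two responses are independent, and H9N2 infection in people primed by H3N2 can recall durable memory to shared N2 epitopes as well as elicit new antibodies. If those workers retain titres twofold to fourfold higher, the overall geometric mean rises roughly 1.3-fold to 1.8-fold. The human N2 assay cannot separate the sources, since everyone has had H3N2. Age grouping will not help either, because older workers have probably spent longer around poultry, which could mimic an age trend in cross-reactivity.

I therefore expect her geometric mean to overestimate the titre left by human influenza alone, by an amount these sera cannot establish. She should estimate that value in age-matched adults with negligible poultry exposure, ideally from a region without endemic H9N2, and keep the market workers as an exposed comparison group. A stricter cutoff or H9 binding assay would remove some past infections, but would not certify the remainder as uninfected.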